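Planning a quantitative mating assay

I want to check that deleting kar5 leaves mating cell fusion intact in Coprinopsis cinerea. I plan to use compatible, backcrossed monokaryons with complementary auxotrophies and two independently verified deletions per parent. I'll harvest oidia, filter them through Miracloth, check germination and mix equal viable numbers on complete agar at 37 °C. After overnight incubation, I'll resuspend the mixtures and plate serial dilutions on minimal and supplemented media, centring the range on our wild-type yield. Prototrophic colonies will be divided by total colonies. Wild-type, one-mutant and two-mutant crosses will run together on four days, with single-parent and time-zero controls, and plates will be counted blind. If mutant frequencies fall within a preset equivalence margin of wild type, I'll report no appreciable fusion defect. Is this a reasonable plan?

The first thing we need to trace is what makes a colony prototrophic. Kar5 is expected to act in nuclear fusion, so in budding yeast this selection would confuse failed karyogamy with failed cell fusion. In Coprinopsis, however, compatible partners form a stable dikaryon whose separate nuclei complement each other through shared cytoplasm. Karyogamy waits until the basidia develop, roughly a week or more later and only under fruiting conditions. Our colonies therefore should not need that step.

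Next we compare the incubation with the biology. Oidia need some hours to germinate at 37 °C, so a night allows germination and fusion, with limited further growth. Germlings can tangle, making colonies an imperfect count of fusion events, but we have a wild-type yield to work from and are comparing crosses handled alike. Filtering removes starting mycelium, while matching viable numbers and checking germination guard against unequal opportunities to mate.

Could prototrophs arise after plating instead? Neighbouring germlings might cross-feed or fuse during the days on minimal medium, especially on crowded plates. The time-zero mixtures estimate that background, and dilution reduces it steeply, because tenfold fewer of each parent means roughly a hundredfold fewer chance pairs. Single-parent plates reveal reversion and leaky growth. A wild-type partner could also supply missing Kar5 function, but the two-mutant cross removes that rescue.

Finally, an overnight endpoint could let slightly slower fusion catch up. That limits claims about speed, but your question is whether fusion remains appreciably intact, and nothing stated suggests that partners are exhausted. A low yield would be more ambiguous, since nuclear migration or dikaryon growth could be responsible, but you propose drawing your conclusion from equivalence.

I would go ahead as planned, and I am fairly confident that the readout suits this fungus. If the mutant crosses, particularly those with both parents deleted, fall within your margin, the risk of having missed an appreciable fusion defect under these mating conditions is low.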